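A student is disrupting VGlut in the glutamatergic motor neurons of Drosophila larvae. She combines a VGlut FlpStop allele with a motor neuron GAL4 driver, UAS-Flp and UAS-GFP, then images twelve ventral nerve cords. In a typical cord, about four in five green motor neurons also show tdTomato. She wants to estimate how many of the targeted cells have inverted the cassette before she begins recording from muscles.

**1. What would a hasty verdict get wrong?**
It would reject her count simply because VGlut insertions can stay dark despite GAL4 and Flp. That problem appears to arise in cells that keep the host gene off, such as cholinergic neurons.

**2. Does it arise here?**
No. Her motor neurons are glutamatergic, so the locus is active in the very cells she scores.

**3. How should she proceed?**
She should divide double-positive cells by green cells in each cord and average as usual. Roughly 80% is a sound minimum estimate of inversion, and she can start recording.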